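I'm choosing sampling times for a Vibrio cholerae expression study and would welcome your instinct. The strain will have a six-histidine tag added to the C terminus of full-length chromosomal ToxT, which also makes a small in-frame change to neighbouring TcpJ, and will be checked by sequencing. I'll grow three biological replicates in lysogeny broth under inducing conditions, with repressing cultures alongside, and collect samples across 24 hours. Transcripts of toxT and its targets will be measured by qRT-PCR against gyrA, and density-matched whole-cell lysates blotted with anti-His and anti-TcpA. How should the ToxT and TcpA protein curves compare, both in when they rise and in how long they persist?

The change to TcpJ catches my eye, because that is the peptidase that removes the leader from TcpA prepilin. Could it distort your TcpA curve? It would have to impair processing enough to alter how much pilin stays with the cells. A small in-frame change will probably leave the enzyme working, and TcpJ acts after TcpA is made, so it shouldn't shift the onset. Your whole-cell blot also detects both precursor and mature pilin, so slower processing would mainly appear as a slightly larger band. As for the tag, your target transcripts will show that ToxT remains active. I'd expect the ordinary relationship between a regulator and its structural product.

ToxT should rise first, close behind its transcript, probably within the first few hours of induction. TcpA should follow after a short lag, roughly an hour or less, though widely spaced samples could make them look simultaneous. The antibodies differ in sensitivity and pilin is far more abundant, so compare each curve with its own maximum instead of relying on the first visible band.

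The larger difference should be in persistence. As cultures move into stationary phase, toxT transcription falls and ToxT is degraded, so its band should fade, along with the target transcripts, and may be faint or absent by 24 hours. TcpA is a comparatively stable structural protein, and little growth remains to dilute it. It should plateau later and still be readily detectable at the end. Repressing cultures should show little of either.

Exact timing depends on your strain and inoculum, so I'd sample at zero, hourly to six hours, then at 8, 10, 12 and 24 hours, adding one near 16 if practical. That should capture both the closely spaced rises and the long stretch in which TcpA outlasts ToxT.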